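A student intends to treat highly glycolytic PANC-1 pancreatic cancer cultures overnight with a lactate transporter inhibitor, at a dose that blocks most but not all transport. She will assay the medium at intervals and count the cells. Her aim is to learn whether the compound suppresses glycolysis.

**Would unchanged output mean that the compound missed?**
No. Partial inhibition barely lowers sustained output in such cultures, possibly because accumulating lactate drives the remaining transporters harder.

**What else should she measure?**
She needs lactate permeability, from the intracellular pH rise on lactate withdrawal, at the start and end of treatment. Labs get differing results, so her own cells must decide.

**How should she interpret the outcome?**
Lower output calls for checking cell counts, cytoplasmic acidification and lactate tolerance before blaming export. Steady output with persistently low permeability should be reported as inhibited transport with undiminished glycolysis.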